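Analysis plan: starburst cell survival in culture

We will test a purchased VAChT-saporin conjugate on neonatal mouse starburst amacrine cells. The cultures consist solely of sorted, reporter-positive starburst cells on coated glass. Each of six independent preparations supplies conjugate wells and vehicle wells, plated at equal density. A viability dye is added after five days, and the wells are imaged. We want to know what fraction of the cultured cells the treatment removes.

Counting only the target is inadequate when an immunotoxin can reach other cell classes. In an intact eye, an antibody that stains starburst cells selectively can still deliver a treatment that severely depletes horizontal cells. Assigning a physiological change to starburst loss then requires a survey of every retinal layer. These wells contain only starburst cells, and our question concerns their survival. There is no second population to lose, so we will use the ordinary comparison of treated and control counts.

1. Code the image files so that the person counting does not know the treatment.

2. Sample the same preset field positions in every well. Exclude fields only for technical faults, such as poor focus, and do so before decoding.

3. Count reporter-positive cells that the dye identifies as alive, using one set of thresholds throughout. Divide by the sampled area to obtain living cells per square millimeter. Counting survivors also accounts for dead cells that have detached.

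4. Average the fields within each well, and then average the wells within each condition and preparation. The six preparations are the replicates.

5. For each preparation, calculate loss as 1 − (treated density / vehicle density). Pairing in this way allows for differences in baseline survival between preparations.

6. Plot all six values, and report their mean with a 95% confidence interval. If the interval includes both zero and a substantial loss, describe the result as inconclusive.

We will report the estimate as the fraction of cultured starburst cells removed by this concentration over five days. No markers for additional cell classes are needed to support that statement.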